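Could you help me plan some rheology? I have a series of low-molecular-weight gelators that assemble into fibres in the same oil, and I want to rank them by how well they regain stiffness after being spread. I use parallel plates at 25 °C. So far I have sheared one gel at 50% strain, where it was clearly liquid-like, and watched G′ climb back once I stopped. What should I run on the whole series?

Take the breaking strain up to about 700%. Spreading goes far beyond 50%, and liquid-like behaviour does not establish that the network is gone. A gel can flow at fifty times its crossover strain and heal nearly fully, yet regain little after several hundred percent. Surviving fibres probably reconnect easily, while badly broken ones struggle to rebuild.

1. Sweep each gel from 0.01% to 1000% at 1 Hz. Pick one probe strain that is linear for the whole series, usually 0.01–0.1%. Do not rank by crossover, which does not predict healing.
2. Load fresh gel and record a steady baseline, G′₀. Apply 100% for 3 minutes, then probe for 30 minutes. Repeat at 200%, 300% and so on to 700%. Add smaller strains if 100% already gives poor recovery.
3. Express every recovery as 100 × recovered G′ / G′₀. Using the previous cycle as the denominator conceals mounting damage.
4. That sequence confounds strain with shear history, so also run fresh samples at 100%, at 700% and wherever recovery dropped to about half. Give each three or four cycles of 10 minutes of breaking and 50 minutes of probing. Match timings and probe strain throughout, and extend the rest for every gel if any is still stiffening.
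5. Look for edge fracture and ejected material. Repeat poor recoveries with roughened plates or a different gap, since slip can resemble damage.
6. Report mild and severe recovery together, with strains and durations, and base your ranking mainly on the severe value.

The evidence for 700% is limited, and it is no universal threshold. Your plot of recovery against strain will show where, or whether, your own gels fail within that range.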